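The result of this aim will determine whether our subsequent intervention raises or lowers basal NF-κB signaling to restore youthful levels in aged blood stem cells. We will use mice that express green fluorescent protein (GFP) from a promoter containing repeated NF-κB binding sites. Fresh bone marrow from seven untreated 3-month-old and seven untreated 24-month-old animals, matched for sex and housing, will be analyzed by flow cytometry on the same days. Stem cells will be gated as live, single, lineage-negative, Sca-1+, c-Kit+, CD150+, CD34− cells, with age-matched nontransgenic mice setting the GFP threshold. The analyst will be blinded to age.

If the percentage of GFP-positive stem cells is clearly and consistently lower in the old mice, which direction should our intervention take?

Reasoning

A lower percentage of green cells would mean that fewer old stem cells hold enough GFP to cross a threshold. To read that as less NF-κB signaling, I need the transgene to convert signaling into fluorescence equally well at 3 and 24 months, and nothing here tests that.

Old cells can be more autofluorescent, but the age-matched nontransgenic controls largely handle this. Same-day runs, blinding and seven animals per group also make a consistent difference unlikely to be noise. The gated population expands and becomes more myeloid-biased with age, yet those are the cells the intervention would target, so that shift alone would not invalidate the comparison.

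The reporter's ability to respond is harder to dismiss. Transgenes with repeated elements are prone to epigenetic silencing, and aging blood stem cells undergo changes in DNA methylation and chromatin. A silenced copy is inherited by daughter cells and stays dark however much NF-κB enters the nucleus. Suppose 90 percent of young cells have a working reporter and 30 percent are signaling, giving 27 percent green. If only 30 percent of old cells retain a working reporter while 50 percent are signaling, just 15 percent are green. Signaling has risen while the readout has nearly halved. This could recur in every old mouse, and nontransgenic controls could never expose it.

Aged marrow is also generally more inflammatory, with more of the cytokines that activate NF-κB. A real decline is possible, but it would run against that background, and mistakenly raising the pathway could further impair self-renewal.

I would therefore not choose a direction from this result. I am confident it cannot justify raising NF-κB, and lowering seems somewhat more likely to prove right. I would stimulate an aliquot from each mouse with saturating TNF to see whether old cells can still turn green, and measure nuclear p65 in freshly fixed stem cells regardless of GFP, letting that measurement set the direction.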